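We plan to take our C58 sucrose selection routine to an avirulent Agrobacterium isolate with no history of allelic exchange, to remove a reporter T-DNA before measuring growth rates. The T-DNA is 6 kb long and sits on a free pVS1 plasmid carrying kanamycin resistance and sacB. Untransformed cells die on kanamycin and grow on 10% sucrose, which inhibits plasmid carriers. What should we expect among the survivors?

Native kanamycin resistance often confuses the scoring, but your untransformed cells are sensitive. You are also moving a selection between strains, which can fail if the new host never produces the event being selected. Suicide-vector deletions sometimes stall in this way in Agrobacterium, inexplicably giving no crossovers, and the donor then needs rebuilding as a replicating one.

That failure requires a step that depends on recombination, and you have none. Your T-DNA leaves with the whole plasmid whenever a daughter cell fails to inherit a copy.

Expect most survivors to be cured, with perhaps one in ten still carrying the plasmid. Follow the ordinary routine: grow overnight in liquid without antibiotics, plate dilutions on 10% sucrose, and patch a dozen colonies with and without kanamycin. Keep sensitive ones that are negative for the reporter by PCR.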